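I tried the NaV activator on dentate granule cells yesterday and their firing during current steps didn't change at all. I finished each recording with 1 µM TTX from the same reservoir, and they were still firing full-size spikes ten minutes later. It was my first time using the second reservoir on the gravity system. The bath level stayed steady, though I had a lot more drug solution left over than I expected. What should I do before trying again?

Fix the flow from the second reservoir, because its contents almost certainly never reached the slice. TTX at 1 µM should abolish those spikes within a few minutes, and the leftover solution points the same way. Yesterday's recordings therefore tell you nothing about the activator.

The likeliest cause is an air lock in an unprimed line, followed by a closed or misdirected stopcock, pinched tubing, or a reservoir mounted too low. The steady bath doesn't prove there was flow, since the suction outlet sets the level. The first reservoir may also have stayed open and kept supplying plain ACSF.

Empty the leftover solution as TTX waste, fill the second reservoir with ACSF, and push it through with a syringe until no bubbles remain, including at the manifold. Set both reservoirs to the same height, then collect from the chamber inlet for a minute with each one open alone. You want matching rates of about 2 mL/min. If the second is still slow, disconnect one junction at a time, working upstream, and replace the part that restricts flow.

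Next, with no slice present, put food dye in the second reservoir and switch over exactly as you would during a recording. Time its arrival and how long the bath takes to exchange, check that none backs up into the first line, and rinse thoroughly.

On your first cell, run TTX alone through that line while evoking spikes every 10 to 20 seconds. If they persist despite confirmed flow, use a fresh aliquot and recheck the dilution. Once you see block, flush the line and chamber well and take a new slice, since TTX washes out slowly and any residue could mask the activator.

Then repeat with fresh activator, timing the wash-in from its arrival in the bath, and keep the TTX finish. Mark the reservoir level at each switch: ten minutes should use about 20 mL, so you'll spot a stalled line while you still have the cell.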